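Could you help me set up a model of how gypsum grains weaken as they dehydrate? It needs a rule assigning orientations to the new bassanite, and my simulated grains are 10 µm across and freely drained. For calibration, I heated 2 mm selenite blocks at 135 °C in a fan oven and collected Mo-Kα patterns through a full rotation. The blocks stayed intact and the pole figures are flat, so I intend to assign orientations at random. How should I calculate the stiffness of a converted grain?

Check the orientation rule on grains of the size you are modelling before calculating stiffness. Even a 2 mm block apparently traps water, which dissolves gypsum and precipitates randomly oriented hemihydrate. The fan cannot reach that water. Micrometre grains let it escape and can inherit the parent's orientation, so your calibration could erase real anisotropy.

1. Grind unheated selenite through a 35 µm sieve. Crushing the baked blocks will not restore lost alignment.
2. Heat the powder uncovered for one hour at 130 °C. Divide the percentage mass loss by 15.7 to estimate conversion, and store it under dry nitrogen.
3. Disperse it in absolute ethanol onto carbon-coated grids, and take brief electron diffraction exposures at several positions on several grains.
4. Index the patterns, since the beam can create anhydrite or CaO.

If porous grains that began as single crystals give consistent single-crystal bassanite spots, model each as an oriented, porous solid with anisotropic stiffness. Reserve the random average for the blocks. The crossover size is unknown, so measure a thickness series with one technique before modelling intermediate sizes.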